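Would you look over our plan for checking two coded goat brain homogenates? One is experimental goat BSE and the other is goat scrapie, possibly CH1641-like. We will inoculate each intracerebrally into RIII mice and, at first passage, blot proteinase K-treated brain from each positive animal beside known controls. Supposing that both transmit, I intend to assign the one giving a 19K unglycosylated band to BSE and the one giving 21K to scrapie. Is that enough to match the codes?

Yes, that is enough. Band size misleads in certain other hosts. Goat BSE gives 21K in some tgShpIX mice, which carry ovine ARQ PrP, and in a substantial share of bank voles. Classical scrapie often gives 19K in bovine PrP and ovine VRQ mice. With transgenic recipients, you would need to look for much less efficient transmission in VRQ mice than in both ARQ and bovine PrP mice, and confirm it on individual blots.

Your recipients are RIII mice. In this line, experimental goat BSE gives only 19K, and scrapie that transmits gives 21K. This holds even for CH1641-like scrapie, so the uncertainty about your second sample does not affect the reading.

Carry out the work as you propose.

1. Inoculate each homogenate into its own group, and keep every brain traceable to its animal and sample code.

2. Collect brains at your usual clinical endpoint or at the end of the observation period, and test them all for PrPSc.

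3. Digest the positive samples with proteinase K under the same conditions, and run each brain in a separate lane. Put your 19K and 21K controls on the same gel, since the difference in migration is small.

4. Compare the lowest of the three bands, which is the unglycosylated form, with those controls. Reload any lane that is too faint or too heavy to place.

5. Base the assignment on positive brains. A mouse without detectable PrPSc supplies no band size and counts toward neither type.

You have no need to add transgenic lines or calculate transmission efficiencies for this comparison. Record the homogenate that gives 19K as BSE and the one that gives 21K as scrapie.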